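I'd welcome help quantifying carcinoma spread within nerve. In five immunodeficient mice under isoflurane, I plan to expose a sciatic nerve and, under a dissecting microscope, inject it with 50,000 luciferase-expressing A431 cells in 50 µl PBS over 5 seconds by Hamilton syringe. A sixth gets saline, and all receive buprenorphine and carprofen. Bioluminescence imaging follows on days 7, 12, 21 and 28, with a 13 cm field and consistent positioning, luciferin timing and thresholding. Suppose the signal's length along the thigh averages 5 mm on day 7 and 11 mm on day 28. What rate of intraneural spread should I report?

Let's put the arithmetic up first: 6 mm over 21 days is about 0.29 mm per day. For that to be intraneural spread, we need cells that start as a compact deposit inside the nerve, and a signal edge that follows them.

Now we look at what the PBS does besides carrying cells. A mouse sciatic nerve is roughly 0.6 to 0.8 mm across, so a whole centimetre occupies only about 3 to 5 µl, most of it already tissue. We are pushing in ten or more times that volume in five seconds. A little spillage might be tolerable, but here most of the dose has nowhere to go. It will split tissue planes, drive cells along the nerve and escape through the puncture or a ruptured sheath. A431 cells grow readily in surrounding tissue, and the cleft between the muscles runs in the same direction as the nerve. Cells scattered on day zero can then become detectable at different times and look like an advancing front. Our saline mouse can reveal injection injury, but not where cells landed.

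Next we consider the light. Tissue scatters it over millimetres, more than the nerve's width, so we cannot tell inside from outside. At a fixed threshold, a stationary tumour also looks longer as it brightens. We only need each edge to move 3 mm, which three weeks of growth and scatter could plausibly produce. Consistent imaging does not remove that effect.

So we should report no intraneural spread rate from this design. The 0.29 mm per day describes lengthening of the luminescent signal, probably dominated by growth of cells distributed during injection, many outside the nerve. We should instead deliver the cells slowly in about 1 to 2 µl through a fine needle, check for leakage, and establish their starting extent in day-zero nerves. We can then measure the tumour front from a marked injection site in cytokeratin-stained longitudinal sections at set times, keeping bioluminescence for tumour burden.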